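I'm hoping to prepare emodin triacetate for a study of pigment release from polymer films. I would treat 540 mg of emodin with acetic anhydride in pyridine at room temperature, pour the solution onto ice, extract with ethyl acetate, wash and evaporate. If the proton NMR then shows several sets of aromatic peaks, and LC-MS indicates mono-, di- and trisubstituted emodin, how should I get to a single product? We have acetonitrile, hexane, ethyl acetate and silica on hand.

Read that result as incomplete acetylation, and drive the reaction further.

A similar-looking mixture arises when emodin is treated with oleum, and that one simplifies without further reagent. About three hours in acetonitrile/hexane at room temperature takes the extra sulfonic acid groups off the di- and trisulfonated compounds in the crude, leaving one monosulfonic acid. Your reagent is acetic anhydride, so there are no sulfonic acid groups to remove. Your unwanted compounds still have free hydroxyl groups, and they need more acetylation.

1. Estimate how much remains unfinished by comparing resolved aromatic integrals on a per-proton basis. Sharp signals near 12 ppm are also helpful, because they belong to hydrogen-bonded hydroxyl groups, which are the slowest to react.

2. Dry the crude thoroughly, since water consumes the anhydride.

3. In the fume hood, redissolve it in dry pyridine and add excess fresh acetic anhydride with a catalytic amount of 4-dimethylaminopyridine.

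4. Follow the reaction by thin-layer chromatography until the intermediate spots have gone. Warm it gently if progress stalls.

5. Pour onto ice and extract promptly with ethyl acetate. Wash with cold dilute hydrochloric acid to remove pyridine, then briefly with bicarbonate, and finally with brine. Avoid long contact with base, which cleaves aryl acetates.

6. Dry over sodium sulfate, evaporate and recrystallize, trying ethyl acetate/hexane first. If partly acetylated material persists, use a short silica column.

7. Characterize the purified solid. You should have four aromatic protons, three acetate methyl groups in addition to emodin's own methyl group, and no phenolic signals. Your 2.0 mmol of emodin corresponds to a theoretical yield of about 790 mg.

For later batches, use the stronger acetylation conditions from the beginning. If this first one comes out mixed, dry it and put it straight back in with acetic anhydride.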